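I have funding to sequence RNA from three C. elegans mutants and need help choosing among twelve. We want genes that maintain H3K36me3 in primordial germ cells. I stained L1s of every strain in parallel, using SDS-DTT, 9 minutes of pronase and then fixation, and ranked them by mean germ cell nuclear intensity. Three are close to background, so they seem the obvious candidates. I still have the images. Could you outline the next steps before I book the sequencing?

Verify the ranking first, because it may have selected the three strains that are hardest to permeabilize. Nine minutes suits strains that open in around 7, but others take 15–30 despite having no described cuticle abnormality. Those would look like your strongest hits.

1. Reopen the images. If neighboring somatic nuclei are also dark, you cannot distinguish loss of the mark from failed antibody entry.
2. Most importantly, restain the panel with each tube stopped individually. Handle only a few at once, checking 1–2 µL every few minutes. Quench with 900 µL L-15 plus fetal bovine serum when worm pieces and loose cells start to increase, and log the time.
3. Leave unranked any strain that is intact at 30 minutes and fails to stain. Try an independently constructed strain of that genotype.
4. Rank the rest by germ nucleus intensity divided by nearest somatic nucleus intensity within one slice, averaged per worm. This presumes that the somatic mark is unaffected.
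5. Check that ratios do not follow digestion time across replicates of a strain, since that effect has not been systematically tested.

Then sequence the mutants whose reduction holds up.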